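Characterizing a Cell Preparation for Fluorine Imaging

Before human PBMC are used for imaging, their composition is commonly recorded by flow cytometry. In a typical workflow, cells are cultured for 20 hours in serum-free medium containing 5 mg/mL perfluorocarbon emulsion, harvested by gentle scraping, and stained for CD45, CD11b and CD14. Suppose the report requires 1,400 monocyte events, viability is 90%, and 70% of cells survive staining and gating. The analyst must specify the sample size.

The customary calculation borrows the monocyte frequency of unlabeled cells and adds a two- to fourfold margin. It falls short because labeling can reduce the measured CD11b+CD14+ fraction by around tenfold or more, even in ultra-low-attachment vessels. Viability, label uptake and T cell responses can all remain satisfactory, so monocyte recovery needs a separate assessment.

1. Establish the baseline in unlabeled cells given identical culture and harvest conditions. Assume here that it is 7% of live CD45+ singlets.

2. Predict the labeled frequency by multiplying by 0.06–0.12. The expected range is about 0.4–0.8%.

3. Size the acquisition conservatively as target / (baseline fraction × 0.05). Here, 1,400 / (0.07 × 0.05) equals 400,000 live events.

4. Correct for viability and handling. Staining requires 400,000 / (0.9 × 0.7), or about 640,000 cells. Where the software permits, end acquisition at the monocyte target.

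5. Run labeled and unlabeled pairs from several donors, reproducing any shipping delay. Substitute a factor just beneath the lowest labeled-to-unlabeled ratio for 0.05. This matters because the default has a narrow evidence base.

6. Calculate absolute monocyte yields for both conditions. Inspect the harvested vessels, rinse them with cold EDTA, and stain whatever detaches. Identify monocytes independently of CD14 as well, using HLA-DR with CD33 or CD64.

Monocytes remaining on the plastic point to adherence, while normal numbers with weak CD14 point to marker loss. Neither mechanism has been established, and no harvesting remedy is validated. Where cells are truly absent, extra events improve precision without removing possible selection bias.

The correction should not be extended to lymphocytes, total CD11b+ cells or CD11b+CD16+ cells. Purified monocytes, briefer incubations and different labels each require their own pilot.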